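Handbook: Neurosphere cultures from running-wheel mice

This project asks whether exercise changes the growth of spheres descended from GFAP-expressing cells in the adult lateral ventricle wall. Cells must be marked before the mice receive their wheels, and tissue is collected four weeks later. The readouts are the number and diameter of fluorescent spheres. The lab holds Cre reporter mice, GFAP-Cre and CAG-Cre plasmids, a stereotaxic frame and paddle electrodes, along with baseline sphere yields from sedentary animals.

1. Obtain GFAP-CreERT2 reporter mice and mark cells with tamoxifen. This choice matters most. Electroporating either stock plasmid from the ventricle chiefly marks the ependymal layer, leaving plenty of spheres but essentially no fluorescent ones to measure.

2. Run about three induced mice first to establish the labeled yield. Examine sections too, because recombination includes deeper astrocytes.

3. Write down a diameter cutoff before scoring, and log smaller objects separately. Fluorescence alone does not identify a stem cell. Electroporated cells, for example, form 5-10-cell clusters that peak at around two weeks and are nearly gone by four.

4. Dissociate and replate a sample of positives, because self-renewing spheres regrow and transient clusters do not.

5. Divide the labeled spheres required by the product of labeled fraction and spheres per mouse. This gives the minimum number of animals for supplying material, although the exercise comparison also needs adequate replication.

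6. Test any electroporation shortcut beside tamoxifen controls, with delivery verified in parallel brains. The evidence against it comes from small groups and one protocol. If no spheres are labeled, abandon the shortcut.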